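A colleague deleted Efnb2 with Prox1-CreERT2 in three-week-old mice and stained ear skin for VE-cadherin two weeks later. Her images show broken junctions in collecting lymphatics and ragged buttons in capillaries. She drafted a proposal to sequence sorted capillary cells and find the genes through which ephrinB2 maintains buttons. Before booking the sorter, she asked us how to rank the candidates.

Any ranking would assume that capillaries need their own ephrinB2, which her experiment cannot establish. Capillaries empty into collectors, and severe collector damage can disorganize buttons within two weeks, even in capillaries that retain the gene and face no other challenge. Her list could largely reflect a response to failing collectors.

We advised her to repeat the schedule with Pdgfb-CreERT2, using a reporter to confirm that ear collectors recombine and capillaries do not. She should compare button length, spacing and orientation, mouse by mouse, with tamoxifen-treated Cre-negative littermates.

If spared capillaries are abnormal, an indirect route exists. A local role remains possible, but demonstrating it requires sparse or capillary-restricted deletion with healthy collectors, which would also provide better material for sequencing. If buttons stay normal despite equally damaged collectors, her original interpretation gains support.

The indirect effect is known from images of juvenile ears, so she must measure its extent herself. She should also revisit her sorting gate, because mutant collectors can acquire LYVE1 and contaminate the capillary fraction.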